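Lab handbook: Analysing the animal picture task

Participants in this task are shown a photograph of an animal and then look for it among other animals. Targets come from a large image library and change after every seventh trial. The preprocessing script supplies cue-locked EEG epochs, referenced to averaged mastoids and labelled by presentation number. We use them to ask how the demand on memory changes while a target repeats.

1. Merge presentations and view Fz, Cz, Pz and the 475–700 ms topography, because timing alone cannot identify a late positive component (LPC).
2. Label a sustained frontocentral negativity a negative slow wave, reserving LPC for centroparietal positivity. Photographs tend to give the former, but evidence is sparse, so always look.
3. Score that negativity as signed mean Cz voltage, which preserves direction.
4. Quantify the N2 (200–250 ms) and N400 (350–450 ms) apart from it, since they also respond to repetition.
5. Report rising voltage as diminishing negativity. An LPC label would wrongly imply increasing load.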